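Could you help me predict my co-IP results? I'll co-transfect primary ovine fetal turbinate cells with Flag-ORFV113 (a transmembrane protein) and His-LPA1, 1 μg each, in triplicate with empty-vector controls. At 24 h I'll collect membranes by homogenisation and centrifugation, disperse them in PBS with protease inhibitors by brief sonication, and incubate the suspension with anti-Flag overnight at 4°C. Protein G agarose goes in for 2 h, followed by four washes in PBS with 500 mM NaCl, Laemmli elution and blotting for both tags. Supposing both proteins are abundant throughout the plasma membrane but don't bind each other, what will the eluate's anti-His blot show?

Let's draw what is in the tube when the antibody goes in. We have pelleted membranes and sonicated them in PBS, with no detergent at any step. Sonication breaks the bilayer into small sheets and resealed vesicles, but it doesn't dissolve it. So anti-Flag grabs a piece of membrane containing Flag-ORFV113, and everything else embedded in that piece comes along.

How often will that include LPA1? A vesicle roughly 100 to 200 nm across has room for hundreds of membrane proteins or more. For the two to stay apart, they would need to be sparse or segregated into different domains, and we have supposed that both are abundant throughout the same membrane. Many captured vesicles should therefore carry both. Some will have the Flag tag hidden inside, but sonication generally gives mixed orientations, so plenty should be accessible.

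Do the washes rescue us? The 500 mM NaCl weakens electrostatic sticking and strips many peripheral proteins, but it leaves a seven-transmembrane receptor in its bilayer. The SDS in the Laemmli buffer finally dissolves the vesicles and releases LPA1 into the eluate. Meanwhile, the control lacking Flag-ORFV113 gives the antibody nothing to capture. Apart from any membrane that sticks to or settles with the beads, it will look clean, making the result seem specific.

So we should expect a His-LPA1 band in the co-transfected eluate, reproducible across the triplicates and weak or absent in the controls, even though the proteins don't bind. To test binding, we should solubilise the membranes first, for example in about 1% dodecyl maltoside or digitonin, clear them at 100,000 g for 30 to 60 minutes, and immunoprecipitate from the supernatant with detergent kept in the washes. We should also include an unrelated Flag-tagged membrane protein at similar expression. Under those conditions, non-binding LPA1 should appear in the input and fall to background in the eluate.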